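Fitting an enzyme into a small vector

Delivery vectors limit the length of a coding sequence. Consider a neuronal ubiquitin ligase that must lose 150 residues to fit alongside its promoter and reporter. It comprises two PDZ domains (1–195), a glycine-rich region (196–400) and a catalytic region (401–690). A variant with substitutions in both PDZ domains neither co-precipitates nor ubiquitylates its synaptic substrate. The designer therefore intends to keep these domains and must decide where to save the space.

The first construct to test is 196–690, which lacks both PDZ folds and retains everything else. Failure of a substituted protein does not establish that the altered domains must be kept, because a damaged fold may interfere with an otherwise competent enzyme. The catalytic region alone is also a poor test, since apparently featureless linkers can contribute to substrate binding. A designer who trusts either test may preserve dispensable domains while cutting away useful sequence.

Place the cut at the predicted edge of the second fold. Assess binding by co-precipitation, and assess modification by pulling down tagged ubiquitin and blotting for substrate. Run wild type, empty vector and catalytically inactive enzyme alongside.

If both activities survive at similar expression, the deletion overrides the point mutant on necessity and saves 195 residues. If they do not, shift the boundary and examine folding or self-ubiquitylation before deciding that the domains must stay.

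Support for this practice is narrow and largely qualitative. Check the shortened enzyme at its intended expression level and on every substrate that matters.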